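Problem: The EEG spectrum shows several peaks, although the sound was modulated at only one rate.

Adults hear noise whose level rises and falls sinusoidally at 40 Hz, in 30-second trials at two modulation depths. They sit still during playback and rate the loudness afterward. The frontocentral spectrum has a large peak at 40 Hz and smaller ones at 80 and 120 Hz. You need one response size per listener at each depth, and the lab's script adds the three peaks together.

Diagnosis: Adding harmonics becomes misleading when people continuously rate a very slow stimulus, with a cycle of around ten seconds. The tracking then repeats in time with the stimulus and can add harmonic power of its own. In that case, you would remove repeating transients and score only the fundamental, unless the harmonics persisted in runs without rating.

Here the modulation is at 40 Hz. Nobody can track those cycles with a hand, and the listeners respond only after playback. Harmonics are expected because the auditory response is not a perfect sine wave, so the usual sum is reasonable.

Action: Keep the script, and run it as follows.

1. Average each listener's clean trials in the time domain, separately for each depth.
2. Fourier transform a whole number of cycles.
3. At 40, 80 and 120 Hz, subtract the mean amplitude of nearby bins from the peak amplitude.
4. Add the three corrected amplitudes, using the same electrodes throughout.

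Compare these sums between depths. The extra peaks do not call for additional control runs.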